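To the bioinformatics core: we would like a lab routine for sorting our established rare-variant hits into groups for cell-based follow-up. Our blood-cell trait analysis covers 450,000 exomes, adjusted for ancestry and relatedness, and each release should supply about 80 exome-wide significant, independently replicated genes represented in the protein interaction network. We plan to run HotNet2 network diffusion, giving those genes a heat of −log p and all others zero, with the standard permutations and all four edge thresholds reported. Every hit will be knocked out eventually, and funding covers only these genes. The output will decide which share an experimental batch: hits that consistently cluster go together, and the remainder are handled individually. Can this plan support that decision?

HotNet2 was designed for cancer mutation data, where thousands of genes carry some heat and the aim is to discover subnetworks that include weakly scoring members. Here only about 80 genes carry heat, so the consequences of that difference need tracing.

The method draws a directed edge when one gene sends enough heat to another, then extracts strongly connected components. A gene with zero heat sends none and cannot join a cluster. This would defeat a search for new candidates, but only established hits will be knocked out. Diffusion still runs over the full network, so two hits can cluster through an unscored intermediate. The output is therefore a grouping of hits, as required.

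Heat also reflects association strength, and −log p may vary widely. A very strong hit could reach many others, but membership requires a return path, which limits its ability to absorb them. Weak hits may remain alone, and the plan already handles those individually.

Sparse heat may leave the permutation tests with little power, and cluster boundaries may shift with the edge threshold. However, batching requires no claim that a subnetwork is significant, and reporting all four thresholds shows which groupings persist. Bias toward well-studied proteins could still join some genes and miss others. Since every hit is tested regardless, the cost is a less convenient batch, with no gene lost or wrongly added. The validity of the hits themselves rests on adjustment and independent replication, and does not depend on the network.

The plan can support the batching decision and should proceed as written, with consistently clustered hits sharing a batch and the remainder handled individually.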